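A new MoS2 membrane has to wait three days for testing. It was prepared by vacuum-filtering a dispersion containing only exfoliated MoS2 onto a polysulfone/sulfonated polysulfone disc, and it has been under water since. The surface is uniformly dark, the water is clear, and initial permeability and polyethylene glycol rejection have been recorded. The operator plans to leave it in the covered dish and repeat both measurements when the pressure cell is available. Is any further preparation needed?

MoS2 coatings assembled by alternate dipping with a polycation depend on electrostatic attraction, which may not hold them on this support if they have never been dried. Such coatings benefit from 10 minutes at 60 °C before immersion, and they tolerate it because the polycation acts as a spacer between the sheets.

This membrane, however, was vacuum-filtered from MoS2 alone. It is not an electrostatically assembled multilayer and contains no spacer, so drying would restack its sheets irreversibly and reduce its permeability. Keep it wet, as planned.

1. Leave the disc fully submerged in clean water, with the dish covered so that evaporation cannot expose it. Keep a bare support wet alongside it as a reference.
2. On the test day, have the cell and feed ready before lifting the disc. Handle it by the edge, check it for scratches as usual, and cover it with water as soon as it is mounted.
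3. Filter pure water at the pressure and temperature used for the first measurement, and wait for the flow to settle. Do not let the cell run empty.
4. Collect permeate for a timed interval and calculate permeability as volume/(area × time × pressure). Use liters, square meters, hours and bar to obtain L/m²/h/bar. Do the same for the bare support.
5. Change to the same polyethylene glycol feed as before, and continue until the permeate concentration is steady. Calculate rejection as 1 − permeate concentration/feed concentration. This measurement is needed because high flux alone does not show that a film is intact.
6. Compare both results with the initial values, then rinse the membrane and return it directly to water.

If permeability and rejection agree with the earlier readings within normal measurement scatter, the membrane has kept well and the results can be reported as they stand. No additional treatment is called for.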